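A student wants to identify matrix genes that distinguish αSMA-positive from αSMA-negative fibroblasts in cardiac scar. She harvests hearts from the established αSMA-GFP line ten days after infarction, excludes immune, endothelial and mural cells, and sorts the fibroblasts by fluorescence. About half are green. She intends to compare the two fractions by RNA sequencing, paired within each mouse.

The comparison depends on how cells reach each tube. Let p be the fraction of fibroblasts containing αSMA, and let s be the probability that such a cell is green. Correctly labeled positives make up ps of all fibroblasts, while missed positives make up p(1 − s).

If a fraction v of green cells contains αSMA, the whole green fraction is ps/v. The negative tube receives the remaining 1 − ps/v, so its contamination is:

c = p(1 − s) / (1 − ps/v).

This becomes large while αSMA is switching on and GFP has apparently yet to follow. Around day 4, s is only about a fifth, and with p near one half, almost half the negative tube would be myofibroblasts.

These hearts, however, were collected on day 10, when s and v both exceed 90%. With half the cells green, c falls below about a tenth. The student should keep her GFP sort and run the paired comparison as intended. Since the timing evidence is limited, a routine αSMA and Acta2 check of the fractions provides confirmation.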